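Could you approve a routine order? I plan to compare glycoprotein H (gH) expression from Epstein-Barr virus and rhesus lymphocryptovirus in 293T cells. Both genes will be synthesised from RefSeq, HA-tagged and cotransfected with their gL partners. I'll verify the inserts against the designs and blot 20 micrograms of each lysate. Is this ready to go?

Your verification compares a copy with its original, leaving the original untested. Any database mistake passes that check, and a small one can cripple a protein while hardly changing its similarity to its relatives. Here the original is a rarely resequenced rhesus virus genome. Expect a much weaker rhesus band, which would look like a species difference.

RefSeq rhesus gH has three extra bases near codon 614, probably from an assembly error. The frame survives, but a cysteine is lost and expression drops severely. Before ordering, align it residue by residue with the independent long-read sequence of the same strain and several homologues, and build the resequenced version. Run both rhesus versions beside Epstein-Barr gH, each with gL, using equal total protein and a dilution series to measure whatever difference remains.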